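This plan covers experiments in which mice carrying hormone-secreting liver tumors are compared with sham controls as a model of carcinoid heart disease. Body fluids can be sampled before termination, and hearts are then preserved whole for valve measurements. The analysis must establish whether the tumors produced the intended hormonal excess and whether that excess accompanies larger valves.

In these mice, urinary 5-HIAA, the marker used for patients, can stay close to control values even as the right heart valves remodel. We will therefore judge the model on serotonin itself, measured in individual 24-hour urine collections, which leave the heart untouched. For each animal, we will calculate ln[serotonin (nmol/L) ÷ creatinine (mmol/L)], compare it with concurrent shams, and relate it to right valve volumes. Flat 5-HIAA alone will never disqualify a cohort. Reports from different laboratories conflict, so anyone adopting this plan should pilot both markers.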